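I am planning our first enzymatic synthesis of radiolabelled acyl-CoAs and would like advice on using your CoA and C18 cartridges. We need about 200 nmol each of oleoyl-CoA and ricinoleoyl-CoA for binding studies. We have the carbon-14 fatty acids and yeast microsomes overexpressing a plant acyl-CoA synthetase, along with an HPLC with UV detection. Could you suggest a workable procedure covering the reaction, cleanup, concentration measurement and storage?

For each, try 300 nmol fatty acid in 2 mL of 100 mM Tris pH 7.5, 10 mM ATP, 10 mM magnesium chloride, 1 mM CoA, 1 mM DTT and 200 µg microsomal protein. Incubate at 30 °C for up to an hour, checking a small time course of each by TLC first. Yeast thioesterases rapidly hydrolyse ricinoleoyl-CoA, even with BSA, and the synthetase may not keep pace. If yield stays low, recover the free acid and use purified synthetase or chemical synthesis.

Stop with one volume of isopropanol, spin and re-extract the pellet. Dilute to 10% solvent and load onto conditioned C18. Wash with 20 mM ammonium acetate and elute with buffered 80% methanol, counting every fraction because ricinoleoyl-CoA elutes earlier. Remove residual fatty acid by HPLC.

Quantify at 260 nm (about 16,400 per molar per centimetre) and cross-check by scintillation counting. Evaporate under nitrogen and store aliquots at pH 5 to 6 and −80 °C.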